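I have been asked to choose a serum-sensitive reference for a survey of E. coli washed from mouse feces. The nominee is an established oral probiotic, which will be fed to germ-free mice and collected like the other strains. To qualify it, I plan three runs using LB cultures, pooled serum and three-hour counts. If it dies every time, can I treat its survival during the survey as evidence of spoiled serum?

I would be certifying a living standard after one kind of life and using it after another. Growth conditions leave states that persist into later tests, so a label earned once may not travel. I remember that B16F10 melanoma cells make fewer or smaller tumours after crowded culture, even with excellent viability, probably because they shift toward a more mature state. The name on the vial doesn't guarantee the behaviour.

My two histories are broth and intestine. If broth makes this strain unusually easy to kill, the fecal reference could flourish in perfectly good serum, and I would throw away valid runs.

So I couldn't draw that conclusion. Even an established probiotic can die in serum after LB yet multiply after M9 glucose. The mechanism is unknown, and the gut evidence covers few strains, but fecal cells resemble the minimal-medium cultures. I'll first test the nominee after both LB and M9 with 0.4% glucose, at matched growth phase. Then I'll colonize mice for five days, clear fresh fecal suspensions with a slow spin, and wash and test the bacteria without regrowth. I'll adopt it only if those cells are reliably killed.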